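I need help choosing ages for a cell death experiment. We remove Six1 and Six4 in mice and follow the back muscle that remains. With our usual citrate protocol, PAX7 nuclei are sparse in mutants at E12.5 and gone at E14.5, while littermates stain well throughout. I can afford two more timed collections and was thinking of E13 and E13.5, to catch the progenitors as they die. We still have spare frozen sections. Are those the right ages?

Hold the matings until you know that E14.5 is really empty. SIX proteins act upstream of Pax7, so your series may date the fading of the protein, while the cells last days longer. Littermates have normal PAX7 levels and cannot reveal that error.

1. Find residual back muscle in the E14.5 mutants by myosin staining.
2. On neighboring sections, try citrate, acetone, and citrate followed by acetone, with no-primary controls. Give the acetone 10 minutes at −20°C and let the slides air-dry for 10 minutes before blocking. Support for this treatment is limited, so let specific nuclear signal in your mutants decide.
3. Restain both ages and genotypes with the best treatment, and count nuclei per muscle area.
4. Check MYOD and myogenin, because progenitors can also disappear by differentiating.

If cells appear at E14.5, move your collections later to bracket their decline. If the optimized stain clearly detects mutant cells at E12.5 but none at E14.5, and the other markers suggest no lingering progenitors, your proposed ages are reasonable.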